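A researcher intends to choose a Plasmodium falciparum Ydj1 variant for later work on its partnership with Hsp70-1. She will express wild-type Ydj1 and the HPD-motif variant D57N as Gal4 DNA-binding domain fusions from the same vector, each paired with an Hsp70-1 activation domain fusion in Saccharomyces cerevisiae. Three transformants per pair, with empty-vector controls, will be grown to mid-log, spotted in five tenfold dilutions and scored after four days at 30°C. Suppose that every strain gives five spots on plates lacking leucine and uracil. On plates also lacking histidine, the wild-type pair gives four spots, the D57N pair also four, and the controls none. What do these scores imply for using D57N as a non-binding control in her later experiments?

The obvious reading is that D57N still interacts with Hsp70-1. Five spots for every strain on plates lacking leucine and uracil show that comparable numbers of viable cells carrying both plasmids were plated. Without histidine, the mutant pair grows to the same dilution as the wild-type pair, so both activate the reporter. The empty-vector controls do not grow, which argues against leaky histidine selection or activation by either fusion alone.

One might wonder whether the mutant fusion is poorly expressed or unstable, since that often complicates two-hybrid comparisons. It would matter if D57N had failed to grow, because absent protein and absent binding would look alike. Here the mutant supports growth through four dilutions, so enough fusion protein must be reaching the nucleus and engaging its partner. Lower expression would push towards less growth and could not create this positive result. An expression blot is therefore unnecessary for her decision.

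The scores do not establish equal affinity, because tenfold dilutions are coarse and growth can saturate. Nor do they show that D57N stimulates ATP hydrolysis normally. An HPD substitution can abolish that function while other contacts with Hsp70 persist.

The obvious reading holds. D57N retains an interaction with Hsp70-1 that this assay cannot distinguish from wild type, so she should not use it as a non-binding control. She needs a different variant whose loss of binding she has verified.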